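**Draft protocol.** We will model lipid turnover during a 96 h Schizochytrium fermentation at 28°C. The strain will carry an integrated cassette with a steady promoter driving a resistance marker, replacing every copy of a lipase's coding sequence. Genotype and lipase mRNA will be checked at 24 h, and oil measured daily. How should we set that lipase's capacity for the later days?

**Comments.** One early check must cover a long intervention, and early effects can subside. For unknown reasons, lung cells dosed with chromate for weeks can contain less chromium than on day one. Likewise, shRNA knockdown in Schizochytrium fades despite steady promoters, possibly because no RNA-dependent RNA polymerase amplifies it, warranting a provisional discount of about 20% at 96 h.

Such recovery needs an intact gene whose transcripts can escape silencing. Your cassette removes the coding sequence, so nothing can recover.

1. Confirm the replacement at 24 h, as planned.
2. Set this lipase's capacity to zero.
3. Keep that value through 96 h.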